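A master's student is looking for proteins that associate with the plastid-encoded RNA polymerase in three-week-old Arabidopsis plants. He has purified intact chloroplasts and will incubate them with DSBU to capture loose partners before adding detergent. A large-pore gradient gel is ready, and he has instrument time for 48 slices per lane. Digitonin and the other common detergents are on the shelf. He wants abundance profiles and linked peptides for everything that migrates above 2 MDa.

Extract with 1% SDS after about 1 mM DSBU, and run the gel with SDS in place of Coomassie.

**Question 1. Why should he pass over digitonin when the partners are fragile?**

Once intact chloroplasts have been cross-linked, the main difficulty is getting assemblies into solution. Digitonin extracts less as the DSBU dose rises, and next to nothing at 5 mM. Switching to dodecyl maltoside brings out little in his mass range, and Triton X-100 is only somewhat better. SDS releases large assemblies much more effectively, while covalent bonds keep linked partners attached.

**Question 2. What does he do at the bench?**

He dilutes the chloroplasts to 0.3 µg chlorophyll per µL and gives them two hours at room temperature with 1 mM DSBU in a final 10% DMSO. Next he mixes them 1:1 with 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. The mixture stands for 20 minutes at room temperature before a two-minute spin at 20,000 × g. He loads supernatant corresponding to 20 µg chlorophyll. Neither sample nor cathode buffer receives Coomassie, and the cathode buffer contains 0.1% SDS. He programs a rise from 0 to 100 V over 45 minutes, followed by an 18-hour rise to 460 V.

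**Question 3. If the polymerase appears at several megadaltons, has he found a giant native complex?**

He cannot conclude that. A position far above its usual value of about 1 MDa could reflect fuller extraction or changed migration in SDS. He should check that known subunits cluster, that the signal depends on cross-linking by including an SDS lane without DSBU, and that proposed partners have interprotein links. An absent link does not rule out a partner. The procedure has had only limited testing, and it establishes neither native structure nor activity.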